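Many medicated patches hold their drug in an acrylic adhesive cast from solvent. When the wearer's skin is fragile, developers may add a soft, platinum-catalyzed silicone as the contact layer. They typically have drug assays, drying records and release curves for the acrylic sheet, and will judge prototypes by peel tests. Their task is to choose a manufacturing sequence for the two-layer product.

Peel results arise from a contest between interfaces, in which the weakest gives way. A useful patch parts at the skin. Cured silicone gel, however, probably releases from acrylic much as it does from skin, so a separately cured and laminated layer can stay on the wearer. Liquid silicone can wet the acrylic and anchor before it sets.

Therefore, spread the degassed 1:1 mixture straight onto the matrix and cure it there, for 20 minutes at 80 °C or 10 minutes at 100 °C. This exposes the catalyst to whatever the matrix contains, making two precautions essential. The matrix must be uniform and hold less than 1% residual solvent. The coat must also be thick enough, about 15–20 mg/cm², because success at 10 mg/cm² depends on the process. Verify the coat by subtracting uncoated from coated disc mass and dividing by area.

Experience with these settings covers few materials, so peel samples to look for transfer, and measure drug content and release. Volatile, heat-sensitive or catalyst-poisoning drugs require their own trials.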